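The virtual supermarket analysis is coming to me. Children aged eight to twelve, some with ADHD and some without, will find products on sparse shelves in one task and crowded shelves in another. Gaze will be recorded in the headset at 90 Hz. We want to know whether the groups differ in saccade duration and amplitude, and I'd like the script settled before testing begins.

Very little missing gaze data can matter when it is unevenly split between groups. In searches like ours, a significant saccade difference can end up inconclusive once loss is in the model, even with most recordings missing about 1% or less. So I can't stop at confirming that everyone passed exclusion.

First, I'll count invalid samples before any gap filling and express them as a percentage of all samples, per child and per task.

Second, I'll compare the groups' loss for sparse and crowded shelves separately, plotting the values to see their overlap and inspecting the gap patterns. Wherever amounts and patterns are alike, I'll use the plain group comparison.

Third, wherever loss differs, I'll fit these to each child's mean duration, and then to mean amplitude:

`y ~ group`

`y ~ group + percent_invalid`

The percentage goes in as a continuous variable. Which model gets nearer the truth is still an open question, so I'll call the second a sensitivity analysis.

Fourth, and most important, both group estimates and their confidence intervals go side by side in the results. Someone may object that losing samples is part of having ADHD, but loss from that source could still distort the measurement. Nor will I discard the second model over a nonsignificant loss coefficient, since the group effect can become inconclusive anyway.

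I mustn't read a weaker effect as proof of an artifact. Perhaps gaps break up long saccades, or perhaps restless children really make shorter ones and also track worse. I'd expect weakening either way.

Finally, I'll fix the wording now. If estimate and interval scarcely shift, I'll write that the difference survives adjustment for overall loss, noting that this doesn't cover when gaps happen. If the estimate falls substantially or becomes inconclusive, or the groups share no range of loss, I'll write that our analysis cannot distinguish the difference from tracking quality.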